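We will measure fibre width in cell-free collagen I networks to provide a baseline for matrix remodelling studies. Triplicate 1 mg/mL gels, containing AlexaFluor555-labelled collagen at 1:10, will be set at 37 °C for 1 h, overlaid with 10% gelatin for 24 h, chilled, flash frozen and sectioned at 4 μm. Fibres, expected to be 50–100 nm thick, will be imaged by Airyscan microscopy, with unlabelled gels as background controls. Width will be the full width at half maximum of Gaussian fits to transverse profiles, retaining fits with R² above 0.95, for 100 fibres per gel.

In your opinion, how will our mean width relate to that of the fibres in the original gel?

The expected fibres, at 50–100 nm, are thinner than the Airyscan point spread function, which is roughly 140–180 nm wide for AlexaFluor555. Each transverse profile is the fibre convolved with that blur, and here the blur dominates.

As a rough example, with 160 nm resolution, a uniformly labelled 50 nm fibre would measure about 163 nm and a 100 nm fibre about 170 nm. Your mean will therefore sit just above the instrument's resolution, around 1.5 to 3 times the true width or more, and even a doubling of thickness would barely register. Any modest change from freezing or sectioning would be hidden too.

The R² threshold offers no protection, since the blur itself fits a Gaussian very well. Unlabelled gels only establish background, and more fibres only make the inflated mean more precise.

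Image sub-resolution beads with identical settings and report your values as apparent widths, which can still reveal coarse bundling. For a true diameter baseline, use electron microscopy, allowing for preparation shrinkage, or a localisation method such as STORM.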